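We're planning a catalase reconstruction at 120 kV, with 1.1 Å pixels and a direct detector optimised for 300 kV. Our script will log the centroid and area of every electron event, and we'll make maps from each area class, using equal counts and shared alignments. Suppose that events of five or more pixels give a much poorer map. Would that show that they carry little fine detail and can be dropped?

Your comparison tests the data and the method of locating them together. An intensity-weighted position works for a compact signal, but wanders when weak signal straggles off to one side. A class rich in such shapes will look uninformative even if it contains good evidence of where each signal started.

Your large events are such a class. Their peak appears to stay close to where the electron entered, while faint charge, probably from backscattering, tugs the centroid elsewhere. I would expect the poorer map, but part of the deficit would be your script's doing. Dropping those events could waste about a quarter of your electrons, after the specimen has already suffered their dose.

Keep the pixel values, and rebuild the large-event map in three ways with the same alignments. Expect the brightest pixel to beat the centroid clearly, by perhaps more than half an ångström for this subset. Expect a further gain from putting 1/N in each of an event's N pixels, which suppresses high-frequency noise from poorly located electrons. That order is established for only one detector model. If yours agrees, spread the large events evenly, keep sub-pixel centroids for the small ones, and use both in the final map.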